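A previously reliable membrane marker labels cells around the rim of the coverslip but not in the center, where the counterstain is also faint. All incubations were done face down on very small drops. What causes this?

The center of the coverslip is most likely being starved of reagent. On a very small drop, the glass settles almost onto the surface beneath it and pushes the liquid out to the rim. The central cells then get too little permeabilization solution, antibody and dye, which explains why the counterstain fades along with your marker.

Use drops large enough for the coverslip to float, about 50 µl for a 12 or 13 mm round, 100 µl for an 18 mm, and 150 to 200 µl for a 22 mm square. Work on flat Parafilm in a humid box, and don't press the glass down. Alternatively, stain face up in a 24-well plate with 250 to 300 µl and gentle rocking. If antibody is scarce, keep the drop for that step and do everything else in the well.

A trapped bubble is the next possibility. It leaves a sharply edged, round blank patch, whereas a thin film gives a gradual fade. Touch one edge of the coverslip to the drop and lower it slowly with forceps to push the air out.

Check the center in phase contrast, too. Intact cells support poor reagent access, while scraped or flattened cells suggest contact with the surface, which larger drops also prevent. When you retrieve a coverslip, pipette about 200 µl of PBS under its edge first, so it floats up without shearing the cells.

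To confirm the cause, stain one coverslip your usual way and a sister face up in plenty of solution, at the same concentrations. If both have a faint center, check whether the cells are drying during aspiration or fixation, and change solutions one well at a time. Your existing coverslips may be worth restaining if the cells are intact and you can soak them off the slides in PBS, but use fresh ones for intensity measurements.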